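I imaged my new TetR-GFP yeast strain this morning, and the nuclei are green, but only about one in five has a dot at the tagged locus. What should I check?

First check that you took a z-stack, because a single plane can easily miss most dots in a 2 µm nucleus. Use a 60x or 100x high-NA oil objective, cover 5 to 6 µm in 0.3 µm steps, and inspect individual slices. Find the cells in brightfield to avoid bleaching. You should see a dot in the large majority.

If you already did that, I'd suspect a mixed population in which many cells have lost or shortened the tetO array. Streak for singles on the array's selection and image six to eight colonies. Some with dots in nearly every cell and others with none would settle it, and you should freeze a good one straight away. The marker can survive loss of the repeats, so selection alone proves little.

If every clone is poor, look at nuclear brightness. Dots visible mainly in dimmer nuclei suggest that excess TetR-GFP is hiding them, so use a single integrated copy or a weaker promoter. Uniformly faint dots suggest a short array, which calls for fresh transformants from a plasmid whose insert size you've checked.

For the next session, use log-phase cells in synthetic medium without doxycycline or tetracycline, which release TetR. Extra adenine helps reduce autofluorescence in ade2 strains.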